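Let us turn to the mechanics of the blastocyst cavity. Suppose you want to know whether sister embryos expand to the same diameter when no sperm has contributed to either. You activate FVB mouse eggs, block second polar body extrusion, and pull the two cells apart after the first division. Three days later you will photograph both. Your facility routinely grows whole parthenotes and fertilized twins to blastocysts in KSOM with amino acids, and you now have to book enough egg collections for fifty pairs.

You might reason that the medium tolerates parthenogenesis and tolerates splitting, so it must tolerate both together. That inference is unsafe. Split parthenotes can largely fail in the very KSOM(aa) that supports the other two groups, even after coming through separation looking fine. And remember that losing either sister costs you the pair.

So begin with a commercial single-step human IVF medium. SAGE 1-Step is a sensible first choice. Run it against another, say G-TL, on about twenty-five split parthenotes each, shared out from the same activations. Keep intact controls, but understand that their health cannot validate a medium for the halves.

At 72 hours, ask what fraction of pairs gave two blastocysts, and take its lower confidence bound. Multiply that by your diploid 2-cell rate, your pair survival after splitting and your pair recovery at imaging. Fifty divided by that product is your egg count.

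Why does the failure happen? We don't know, and the evidence comes from one laboratory using another strain. That is why you measure before you book.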